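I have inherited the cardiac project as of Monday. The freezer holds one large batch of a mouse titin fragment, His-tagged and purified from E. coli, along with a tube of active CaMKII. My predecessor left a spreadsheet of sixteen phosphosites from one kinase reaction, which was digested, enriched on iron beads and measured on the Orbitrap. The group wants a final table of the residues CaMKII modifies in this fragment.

I cannot tell from that spreadsheet who put the phosphates there. Host phosphorylation, a co-purified kinase or carryover could each contribute, and enrichment makes traces visible. Good localisation scores do not help with origin. As much as half the list might be background, although findings differ between laboratories, so I must measure it for this batch.

The essential job is to run substrate plus ATP, with and without CaMKII, at least three times each. One control will not do, because background is intermittent. A site seen with probability p escapes n independent runs with probability (1 − p)^n, so at p = 1/3 even three controls miss it 30% of the time. I will add β-casein before digestion, keep digestion, enrichment, acquisition and searching identical, and inject the controls first.

Next I will count detections per site in each condition, pooling all peptides that cover it. I will also extract peak areas from every run, including those without an identification, normalise them to the casein, and weigh each kinase-to-control ratio against replicate scatter.

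Sites that recur with kinase and are absent from controls go down as kinase-dependent. Those present in controls but apparently higher stay provisional until quantification confirms the rise. Unchanged sites get no attribution. Every row will show its control results. If the controls are blank throughout, I can assign the reproducible sites directly to the kinase preparation.

For important sites, I will compare radiolabelled ATP incorporation into wild-type and alanine mutants, alongside substrate-only and kinase-only reactions, since that counts only new phosphate. Inactive CaMKII will test for contaminating activity, and omitting ATP will show whether background predates the incubation.

Finally, real targets can be missed, so I will check coverage and probe gaps independently, by immunoblot where possible. I will claim no site preference without occupancy measurements, and nothing about heart cells without cellular evidence.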